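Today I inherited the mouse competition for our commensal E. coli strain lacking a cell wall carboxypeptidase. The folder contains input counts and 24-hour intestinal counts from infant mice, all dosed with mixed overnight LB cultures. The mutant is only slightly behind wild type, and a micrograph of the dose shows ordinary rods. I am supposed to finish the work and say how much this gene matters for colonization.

Those ordinary rods had stopped growing. If this mutant deforms only during growth, the slight deficit could conceal one of tens of fold, since cells may pass through bile before dividing again. Precedent is thin, so I need to check directly.

I will image both phases, then run stationary and exponential competitions side by side, with both strains in the same phase and viable doses matched. I will divide each pup's mutant to wild-type ratio by its plated input ratio and compare the logs between arms. Until then, I cannot call the gene dispensable.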